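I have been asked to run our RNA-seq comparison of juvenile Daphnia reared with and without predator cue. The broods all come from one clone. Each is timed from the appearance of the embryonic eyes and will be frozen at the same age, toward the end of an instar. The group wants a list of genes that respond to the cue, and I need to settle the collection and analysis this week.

Equal age will not guarantee me equal progress toward the next molt, and that progress can shape expression more than the cue does. If exposed broods run behind, a plain comparison will make genes that rise before molting look repressed. Extra replicates would leave that bias intact.

So I need one library per brood, with similar sibling numbers and some spare broods. I will read phase from chitin synthase 1 (kkv) and neverland1 (nvd1), both low after molting and high in premolt. Overlaying them on a PCA of about 500 highly variable genes should reveal any sub-stages. If there is a split, I will compare only within sub-stages where both treatments are replicated, and report what I exclude.

For the remaining variation, my phase score will be the first principal component of the markers' variance-stabilized counts. I will test `~ phase + treatment` against `~ phase` by likelihood ratio, provided the treatments' scores overlap.

Whether cue delays molting is unproven. Adjustment would hide such an effect, so I will also examine phase as an outcome.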